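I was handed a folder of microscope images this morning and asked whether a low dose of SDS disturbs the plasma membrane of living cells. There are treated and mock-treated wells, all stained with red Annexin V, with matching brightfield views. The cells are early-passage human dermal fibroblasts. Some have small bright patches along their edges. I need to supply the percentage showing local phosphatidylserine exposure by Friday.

I will count every cell with a discrete patch and compare treated wells with mock wells. Such a count misleads in budding yeast, where old division sites can bind Annexin V and a chitin stain is needed to recognize them. These are human fibroblasts, which have no bud scars, so I have no such sites to exclude. Senescent fibroblasts can have spots of their own, but ours are early passage, and the mock wells supply the baseline. The existing images will do. As usual, I will list lysed or uniformly bright cells separately.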